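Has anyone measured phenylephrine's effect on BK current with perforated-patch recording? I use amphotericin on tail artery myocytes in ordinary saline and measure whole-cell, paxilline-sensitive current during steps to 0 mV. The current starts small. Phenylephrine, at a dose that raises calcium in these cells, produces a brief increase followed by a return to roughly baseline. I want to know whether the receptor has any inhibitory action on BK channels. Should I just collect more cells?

More cells will not separate opposing effects. Perforated patches control voltage but leave cytosolic calcium free to change, so phenylephrine's calcium signal can boost BK current while another pathway suppresses it. Hold calcium high before applying the agonist. This gives you a larger current to inhibit and leaves little scope for further calcium-driven activation. Chelation or store depletion might instead shut down calcium-dependent steps in the inhibitory pathway.

1. Use a bath containing (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose at pH 7.4. External calcium is needed to sustain the plateau.
2. Let access resistance settle, then record baseline current with your usual steps.
3. Apply 1 µM ionomycin. Allow three to five minutes initially, and continue until successive groups of sweeps agree. This plateau is your reference.
4. Introduce phenylephrine while keeping ionomycin present, and record until the current settles again.
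5. Finish with paxilline and subtract the remaining current to isolate BK current, I. Check in separate paxilline-treated cells that phenylephrine does not alter that remainder during ionomycin exposure.
6. Calculate fractional inhibition as 1 − I(phenylephrine plus ionomycin)/I(ionomycin).
7. Substitute vehicle for phenylephrine in other cells to measure rundown, and monitor access resistance and leak throughout.
8. Test receptor involvement by giving prazosin first in another group, using its own prazosin-plus-ionomycin plateau as the reference.

The evidence for this strategy is limited and comes from cell-attached work, so validate it in your preparation. Above all, use imaging with an unsaturated indicator to confirm that calcium stays level when phenylephrine arrives. A fall in current beyond rundown then shows that the receptor can inhibit BK channels at imposed high calcium. It does not establish how large that effect is in a working artery.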